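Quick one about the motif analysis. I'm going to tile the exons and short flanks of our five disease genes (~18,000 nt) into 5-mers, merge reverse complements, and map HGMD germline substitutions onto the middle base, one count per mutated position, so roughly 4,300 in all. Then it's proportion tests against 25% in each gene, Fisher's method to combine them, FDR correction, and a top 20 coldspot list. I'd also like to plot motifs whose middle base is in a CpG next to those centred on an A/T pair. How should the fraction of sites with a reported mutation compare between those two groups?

I start from the overall rate: 4,300 of 18,000 positions is about 24%. Methylated CpG cytosines deaminate readily, giving roughly tenfold higher substitution rates than typical sites. Merging reverse complements properly groups the C and G positions, and a 5-mer contains the neighbour needed to identify them. A/T pairs have no comparable mechanism.

Does counting each position once lose too much? It discards both recurrence and alternative substitutions, so it compresses the hot end, and a tenfold rate difference cannot appear as a tenfold difference in fractions near these values. But a position with any reported mutation still counts, so collapsing does not turn mutable sites into cold ones. To erase the contrast, nearly all reportable sites in both groups would have to be hit already, which seems unlikely at 24% overall. It could shuffle close coldspot ranks, but it is the right count for the fraction you are asking about.

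I also wonder about ascertainment, since HGMD records disease-associated changes. Synonymous or tolerated CpG transitions will mostly be absent, and CpGs in unmethylated first exons are less mutable. That holds the CpG fraction well below 100%. However, A/T sites face the same disease filter, and CpG transitions often produce damaging arginine substitutions or CGA-to-TGA stops. CpGs would need to be several times less likely to cause disease to cancel their mutational advantage, which I don't expect across five genes.

I expect the CpG-centred motifs to have a clearly higher fraction of sites with a reported mutation. As rough estimates, I would guess 40 to 60%, against 15 to 20% for A/T-centred motifs, or about two to three times as high. The coldspot list should lean towards A/T centres. I would plot pooled fractions with site counts, since individual CpG motifs will be sparse, and label the axis as the fraction of positions with a reported disease mutation.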